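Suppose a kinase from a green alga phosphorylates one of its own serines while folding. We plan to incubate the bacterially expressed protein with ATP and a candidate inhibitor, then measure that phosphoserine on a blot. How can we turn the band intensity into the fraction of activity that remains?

Write the signal as B + aG, where B is pre-existing phosphate, G is the uninhibited gain and a is remaining activity. Then a = (compound − no ATP)/(vehicle − no ATP), assuming that G is appreciable.

For wild-type DYRK1A Ser97, G is essentially zero, even when cold expression or phosphatase lowers B. Cold-expressed Y319E does gain phosphate. For the algal kinase, therefore, try cold expression with glutamate or aspartate at each prerequisite phosphorylation site, alongside wild type. Apply the formula only to a soluble preparation that starts low and gains phosphoserine with ATP.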